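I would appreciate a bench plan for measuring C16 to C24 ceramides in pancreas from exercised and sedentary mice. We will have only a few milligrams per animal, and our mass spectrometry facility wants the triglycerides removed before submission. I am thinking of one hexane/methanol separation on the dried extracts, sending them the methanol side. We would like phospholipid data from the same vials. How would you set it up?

Most people would reach for 95% methanol and trust ceramides to follow the phospholipids. In a single 2:1 partition of pancreas extract, that costs more than half the ceramide signal relative to anhydrous methanol, with no evident chain-length trend, while phospholipids look fine. Use 2% water instead. It costs about a quarter and curbs the triglyceride and cholesteryl ester carryover you would get with none.

Add deuterated ceramide to about 3 mg of tissue, extract and dry. Add 2 mL of hexane and 1 mL of methanol containing 2% (v/v) water. Vortex three times for 30 seconds each, spin at 5,000 rpm for five minutes and collect the lower layer.

Before committing every sample, partition aliquots of one extract at 0% and 2% water. Measure ceramide, standard and triglyceride in both layers, and rely on the standard only if the ceramide-to-standard ratio holds constant. If the facility needs less fat, first try larger volumes or repeated partitions and check again. Then process both groups with the least water that meets their limit.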